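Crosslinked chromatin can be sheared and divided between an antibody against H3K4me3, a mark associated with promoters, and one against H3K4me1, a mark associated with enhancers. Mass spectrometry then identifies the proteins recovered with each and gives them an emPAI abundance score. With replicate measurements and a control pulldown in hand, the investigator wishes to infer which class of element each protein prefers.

Let w(i) be the amount of a protein on fragment i, and let p3(i) and p1(i) be that fragment's chances of capture through H3K4me3 and H3K4me1. Since emPAI roughly tracks abundance,

R = emPAI(H3K4me3) / emPAI(H3K4me1) ≈ Σ w(i)p3(i) / Σ w(i)p1(i).

Both sums cover every occupied fragment, and peak annotation appears in neither. For a protein concentrated at active promoters, p3 dominates and R clearly exceeds one. For Polycomb, most weight lies in broad regions around weak promoters, where both probabilities are similarly small. R then approaches one, and a slight H3K4me1 excess makes PRC2 look like an enhancer binder. PRC1 may tip the other way. Replication merely estimates the same sums again.

The procedure follows from this. Average replicates, keep proteins at least fivefold over control, and provisionally call promoters for R above one and enhancers for R below one. Then flag all PRC1 and PRC2 subunits by identity, and treat other values near one as ambiguous.

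The model supplies no cutoff, and experimental support is narrow. Define "near" from the ratios of calls that ChIP-seq contradicts in your system.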